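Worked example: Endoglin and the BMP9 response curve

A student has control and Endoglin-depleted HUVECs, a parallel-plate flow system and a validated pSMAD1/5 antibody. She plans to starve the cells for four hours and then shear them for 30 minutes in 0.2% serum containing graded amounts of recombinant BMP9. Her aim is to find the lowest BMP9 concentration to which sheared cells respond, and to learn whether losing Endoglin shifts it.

The plan is sound. Starvation followed by brief flow misleads when it is used to decide whether cells bathed in normal blood need a co-receptor, because scarce ligand exaggerates the importance of anything that helps capture it. This student is measuring sensitivity to a ligand that she supplies herself, and for that she needs a low background.

The background is estimated by multiplying the serum fraction by the BMP9 concentration in undiluted serum, roughly 0.5–15 ng/mL. Her medium contributes about 1–30 pg/mL, below the half-maximal concentration for ALK1 of about 50 pg/mL. Medium with 20% serum would contribute 100–3,000 pg/mL and hide the part of the curve she wants to see. She should therefore proceed as intended.

1. Grow both populations to confluence and confirm the knockdown. Reserve one serum lot for the whole series.
2. Starve the slides for four hours without serum or growth supplement.
3. Prepare 0.2% serum medium with BMP9 additions that span the expected response, such as 0, 3, 10, 30, 100, 300 and 1,000 pg/mL.
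4. Apply the same shear stress for 30 minutes at every dose, keeping matched static slides in the same media.
5. Lyse promptly in cold buffer with phosphatase inhibitors. Blot for pSMAD1/5, total SMAD1 and a loading control.
6. Repeat with independent cultures and plot the normalized signal against added BMP9. Compare the threshold, midpoint and plateau of the knockdown and control curves.

A shift toward higher doses after knockdown would mean that Endoglin makes the cells more sensitive to BMP9, and the static curves will show whether that contribution depends on flow. Doses should be reported as added BMP9, since the serum supplies a little of its own. The result describes acute ligand sensitivity in cultured cells, which is what she set out to measure.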